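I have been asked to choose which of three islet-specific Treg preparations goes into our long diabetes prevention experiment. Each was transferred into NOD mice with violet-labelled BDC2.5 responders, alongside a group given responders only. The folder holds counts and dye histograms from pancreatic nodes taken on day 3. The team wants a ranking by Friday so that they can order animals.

These numbers arise from cells arriving, dividing, dying and leaving. Antigen-specific Tregs apparently delay departure as well as division, so a good preparation could leave more responders in the node, with less dye. I could end up rejecting our best one.

Before ranking, I need absolute responder counts and histograms from pancreatic node, spleen and pancreas on successive days. I'll propose days 3 to 5, checking that window with responders alone, since islet timing may differ. I'll favour the preparation that reduces dilution and numbers across sites without increasing death.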